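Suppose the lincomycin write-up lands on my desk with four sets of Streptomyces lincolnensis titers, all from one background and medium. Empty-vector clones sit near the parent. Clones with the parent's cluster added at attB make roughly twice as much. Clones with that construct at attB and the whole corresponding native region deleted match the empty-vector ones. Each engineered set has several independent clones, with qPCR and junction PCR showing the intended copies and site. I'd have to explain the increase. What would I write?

First I'd line up the deletion-background clones against the empty-vector clones. Each has one cluster, at attB in the former and at the native locus in the latter, and their titers agree. Moving this cluster therefore only restores normal production.

I would hesitate over dosage if I had nothing but the two-copy strain and its parent. Adding a cluster also puts it in a new context, and a relocated copy can sometimes produce the full increase unaided. What one lab finds there doesn't always hold in another, which is why the answer has to come from the strain at hand.

Here it already does. The background, medium, construct and site all match, and the PCR records rule out unintended extra copies. With the insertion held constant, titer rises when the native cluster is present too. I'd have no reason to request another strain or fermentation.

I'd plot all four distributions and write that increased cluster dosage roughly doubles lincomycin titer in this strain and medium.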